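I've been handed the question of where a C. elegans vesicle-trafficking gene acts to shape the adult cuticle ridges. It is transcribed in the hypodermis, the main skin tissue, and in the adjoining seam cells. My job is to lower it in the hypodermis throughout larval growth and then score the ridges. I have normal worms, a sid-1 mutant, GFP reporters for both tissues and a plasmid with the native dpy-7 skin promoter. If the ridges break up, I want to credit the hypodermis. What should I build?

First I'll swap the promoter for dpy-7syn1, the hypodermis-only variant, because native dpy-7 is weakly active in dividing seam cells and could lower my gene there directly.

I can start in normal worms. In C. elegans, a hypodermal GFP hairpin (an RNA that folds into a double strand) strongly silences hypodermal GFP without visibly dimming the seam reporter scm::GFP. Labs get differing results on spread, so I'll run a GFP hairpin against both reporters, ideally single-copy. I'll identify carriers by a red co-marker and photograph them beside non-carrier siblings at one stage and one unsaturated exposure.

A bright hypodermis means making new lines. If both tissues fade, I'll repeat in the sid-1 mutant, which cannot import silencing RNA. If only the seam recovers, I'll keep that background. If neither does, I'll verify the promoter or lower the dose.

If the hypodermis alone fades, I'll join dpy-7syn1, an outron (a leader removed by trans-splicing), a few hundred base pairs of my gene's exon, srf-3a intron 5, the fragment inverted and the p10 3′UTR.

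My benchmate asks, "So can you count on your gene staying on in the seam?"

No. Sparing isn't established for endogenous genes, and a bright multicopy reporter could hide some knockdown. I'll count my gene's seam transcripts by single-molecule fluorescence in situ hybridization and credit the hypodermis only if they hold steady.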